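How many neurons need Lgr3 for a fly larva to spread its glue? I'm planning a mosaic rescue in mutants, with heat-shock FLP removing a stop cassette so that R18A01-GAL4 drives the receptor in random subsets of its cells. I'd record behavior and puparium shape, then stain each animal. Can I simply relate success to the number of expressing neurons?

Not with that driver. R18A01 comes from Lgr3 itself, and the GAL4 construct stops some larvae from spreading glue even when their receptor is intact, while sparing shape. Every mosaic would carry it, so you would mistake some driver-caused failures for too few rescued neurons.

Score both traits in driver-only animals and noncarrier siblings, and do likewise for R48H10-GAL4, which overlaps in six thoracic Lgr3-positive neurons and gives complete rescue. Once that line proves harmless in your background, make your mosaics with it and omit R18A01 entirely.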